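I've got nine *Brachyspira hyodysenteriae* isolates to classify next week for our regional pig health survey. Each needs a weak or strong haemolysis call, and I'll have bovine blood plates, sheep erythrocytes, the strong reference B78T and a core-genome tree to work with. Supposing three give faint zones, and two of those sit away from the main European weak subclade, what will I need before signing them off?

My first instinct is to confirm the plates with supernatants at OD600 0.25 and stop there. But an isolate can be weak in both tests and still match B78T at 0.55, so that agreement won't settle it. I need another harvest at 0.55 ± 0.05, with B78T and a known weak strain grown equally dense, and a separate comparison with B78T at each density. The two outside the subclade matter most, though membership wouldn't guarantee the third. I'll retest all three before writing "weak" against any of them.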